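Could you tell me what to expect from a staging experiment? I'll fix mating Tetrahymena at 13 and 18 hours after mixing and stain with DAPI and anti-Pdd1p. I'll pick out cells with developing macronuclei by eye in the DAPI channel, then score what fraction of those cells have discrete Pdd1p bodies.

Cells that fail to mate won't dilute your score, since you count only those with new macronuclei.

You are applying one DNA stain to unlike kinds of chromatin, and uneven staining misleads when local brightness is taken for local amount. These bodies are a case in point. They are inexplicably DAPI-dim, though probably DNA-rich, so judging their contents takes an anti-DNA antibody supported by FISH.

Your score never uses their DAPI brightness, however. The dye only finds whole nuclei, which remain obvious despite a few dark spots, and the bodies are recognized by Pdd1p.

Go ahead with your two stains. Expect bodies to be common at 13 hours and largely gone by 18.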